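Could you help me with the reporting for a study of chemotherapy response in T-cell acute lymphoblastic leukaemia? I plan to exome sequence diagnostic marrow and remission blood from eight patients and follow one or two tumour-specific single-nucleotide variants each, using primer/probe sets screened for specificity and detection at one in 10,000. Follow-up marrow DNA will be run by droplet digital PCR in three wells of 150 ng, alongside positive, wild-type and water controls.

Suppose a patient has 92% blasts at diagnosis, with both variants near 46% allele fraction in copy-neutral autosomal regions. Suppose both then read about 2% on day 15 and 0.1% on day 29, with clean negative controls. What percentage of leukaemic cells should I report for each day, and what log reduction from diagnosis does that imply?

A heterozygous variant in a copy-neutral autosomal region occupies one of the two alleles in each cell carrying it, so the cell fraction is twice the allele fraction. At diagnosis, 46% therefore corresponds to 92% of cells, matching your blast count.

Can two variants stand for the whole leukaemia? They would mislead if they marked only a subclone that responded differently from the rest. Here, the match to the blast count places both in essentially every blast, so any resistant subclone should have inherited them too. Losing one marker during treatment would make the two readings diverge, yet they agree on both days. A substantial population that had lost both and emerged within four weeks is unlikely, so these are sound markers for this patient.

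There is also enough DNA for the measurement. Three wells of 150 ng contain roughly 136,000 copies of each locus, at 3.3 pg per haploid genome. An allele fraction of 0.1% means about 136 mutant copies loaded, giving a counting error of roughly 10%. That level is ten times your screened detection limit, and the negative controls are clean.

Doubling the follow-up allele fractions gives 4% and 0.2%. The reductions from diagnosis are then 92/4, or 23-fold, and 92/0.2, or 460-fold. Give the measured allele fractions alongside these estimates, and state that the conversion uses one mutant copy per diploid leukaemic cell.

Report leukaemic cells as 92% of nucleated marrow cells at diagnosis, about 4% on day 15 (a 1.4 log reduction) and about 0.2% on day 29 (a 2.7 log reduction).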